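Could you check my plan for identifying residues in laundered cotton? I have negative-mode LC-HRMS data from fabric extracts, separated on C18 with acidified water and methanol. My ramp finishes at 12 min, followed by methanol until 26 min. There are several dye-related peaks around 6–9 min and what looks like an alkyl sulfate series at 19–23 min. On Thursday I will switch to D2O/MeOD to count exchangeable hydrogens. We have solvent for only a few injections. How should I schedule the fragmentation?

Start the windows for all your late peaks at about 10 min, two minutes before the ramp finishes, and leave them open past their normal retention times. For your series, 10–25 min is sensible for both acquisition and matching. In deuterated eluents, surfactants with a polar head and a long apolar tail can leave the hold as much as about 10 min early and crowd into sharp peaks near the ramp's end. Windows centred on 19–23 min could spend your solvent recording baseline. Inspect 12–15 min first, but retain the later coverage, since not every late compound moves.

Then prepare the rest as follows.

1. Sort the remaining targets by likely structure and by ramp or hold elution. Anything in the hold gets the wide window. The dye-related peaks can start with ±0.4 min.
2. Work out the masses for n hydrogens on O, N or S. Add (n−1) × 1.00628 to the normal negative ion to get [M−D]⁻. An alkyl sulfate, counted as its acid, has n = 1 and keeps its m/z. If you add positive mode, [M+D]⁺ gains (n+1) × 1.00628.
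3. Use an inclusion list with about 1 m/z isolation. Signals tend to halve, and faint anions can vanish, though sharpened peaks may gain height. Take care with carbon-13 peaks, which sit just 0.0029 Da below a one-deuterium shift.
4. Spend one deuterated injection on a standard mixture containing late surfactants, and run it in ordinary eluents too. Plot one retention time against the other before tightening the ramp and hold windows separately. This matters because the shift is unexplained and has little support beyond anionic surfactants on one column type.
5. Accept a pair when accurate masses and fragments correspond and the homologues move consistently. A deuterated fragment from an unlabelled precursor can arise in the collision cell.

Keep full scans throughout. Should a homologue go missing, search the earlier part of that file before paying for a longer run.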